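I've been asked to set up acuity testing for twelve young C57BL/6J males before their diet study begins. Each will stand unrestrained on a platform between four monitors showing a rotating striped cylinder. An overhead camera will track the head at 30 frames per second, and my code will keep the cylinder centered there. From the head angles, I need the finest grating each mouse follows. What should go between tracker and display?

The natural first try is passing each position straight through. But mice appear agitated when the cylinder shifts quickly, and sometimes their jerks drive further shifts. The speed probably startles them, though tracking glitches could be responsible instead.

I'll put a moving average on the center's position, leaving stripe rotation and scored angles alone. That stops the loop, without being proven better than improved tracking. Twenty frames is workable, but recordings can't react, so I'll tune with live mice, lengthen the window until the loops stop, and keep that setting for all twelve.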